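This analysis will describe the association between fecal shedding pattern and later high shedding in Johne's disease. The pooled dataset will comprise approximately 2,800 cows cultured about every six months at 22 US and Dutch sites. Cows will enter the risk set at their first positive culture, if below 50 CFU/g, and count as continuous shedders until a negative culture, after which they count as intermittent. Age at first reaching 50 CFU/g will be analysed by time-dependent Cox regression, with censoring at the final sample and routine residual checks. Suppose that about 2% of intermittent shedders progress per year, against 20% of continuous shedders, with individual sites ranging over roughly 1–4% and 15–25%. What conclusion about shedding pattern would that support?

Pooling could manufacture an association if sites with many continuous shedders also had faster progression in all cows. To explain a tenfold difference, however, variation between sites would have to be very large and closely aligned with shedding pattern. Here, even the lowest continuous rate, 15%, is nearly four times the highest intermittent rate, 4%. The contrast therefore exists within sites, and stratifying by site should only refine it.

A second concern is that cows must remain free of high shedding long enough to record a negative culture, which could credit the intermittent group with guaranteed event-free time. The time-dependent coding prevents this by assigning that earlier time to the continuous category, provided each interval is classified using cultures already taken.

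The result would support a strong association between continuous shedding and later high shedding. Annual risks of 20% and 2% correspond to a hazard ratio of roughly 11, although the age-based Cox estimate may differ somewhat. Among cows first detected below 50 CFU/g and cultured about every six months, those that remain positive progress at roughly ten times the rate of those with a subsequent negative culture, which makes shedding pattern a useful prognostic marker.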